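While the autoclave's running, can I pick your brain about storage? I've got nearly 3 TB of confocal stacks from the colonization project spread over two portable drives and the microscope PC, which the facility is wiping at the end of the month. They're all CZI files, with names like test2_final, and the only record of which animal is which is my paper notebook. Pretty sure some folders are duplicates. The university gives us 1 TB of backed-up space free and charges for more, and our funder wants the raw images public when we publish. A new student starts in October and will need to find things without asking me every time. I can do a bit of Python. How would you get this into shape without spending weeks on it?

I'd pay for the extra 2 TB, copy everything there now, and build a searchable index instead of renaming files. Allow about three working days, plus transfer time.

- Copy the microscope PC first, then each drive, into separate folders with rclone or robocopy. Verify checksums before the wipe and make the copies read-only.
- Use Python's pathlib and hashlib to list each file's path, size and SHA-256 in a CSV. Matching hashes identify true duplicates. Keep one of each, leaving the portable drives untouched as spares.
- Extract acquisition times, channels and objectives with pylibCZIrw, since embedded dates survive copying.
- Scan your notebook, sort the index by acquisition time, and add animal ID, strain, treatment and notebook page. Do the publication data first, as only you can do this part.
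- Write a one-page README with a naming rule for new files, then ask a labmate to find one animal unaided before October.

For publication, the BioImage Archive is free and takes CZI files, and your index supplies much of the metadata. Ask whether the grant covers storage. If it doesn't, put the paper's images in the free 1 TB and the rest on two 4 TB drives in different buildings.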